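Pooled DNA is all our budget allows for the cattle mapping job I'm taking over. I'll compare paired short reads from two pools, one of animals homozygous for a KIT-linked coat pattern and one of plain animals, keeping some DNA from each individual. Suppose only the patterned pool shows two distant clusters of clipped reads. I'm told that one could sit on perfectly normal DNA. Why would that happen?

Reads whose source is missing from the reference get placed at the best match on offer. At cattle KIT, one absent segment can thus cause clipping at its real location and at a distant intact one, and pooling changes nothing about that. A short shared repeat probably anchors the strays, though why one copy wins over the others is unsettled.

Supplying the source works regardless. I'll sequence across both sites in individual homozygotes from each pool, add the recovered allele and remap, expecting both clusters to largely clear. I'll call a breakpoint only where the spanning sequence changes.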